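Brilliant marker staining, my dear student, can come from a lung organoid that yields few living cells. Remove its growth factors and add a differentiation drug, and it takes on the desired identity but can become unhealthy and difficult to take apart. We do not know why.

Consider also bacteria irradiated to induce mutations. A heavy ultraviolet dose can reveal fewer mutants than a light one, probably because it kills so many cells. In both instances, the more insistent treatment delivers less of what was wanted. Now to your plan.

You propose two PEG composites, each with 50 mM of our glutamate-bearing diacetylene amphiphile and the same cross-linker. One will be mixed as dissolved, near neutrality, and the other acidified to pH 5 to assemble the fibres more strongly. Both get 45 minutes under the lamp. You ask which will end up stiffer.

You have an insistent treatment too. Acid takes the place of factor withdrawal or the heavy dose, and reinforcing polymer is what you hope to collect. I expect the acidified composite to lose, perhaps by about half, although that figure comes from experience with one amphiphile and not from my analogies.

Reducing charge can impair polymerization, apparently because close assembly need not be correctly oriented assembly. That amphiphile reacts best at pH 7, while it still flows freely. Begin there, check irradiated 5 mM samples at pH 5, 7 and 9, and build your composites at whichever gives the largest integrated visible absorbance.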